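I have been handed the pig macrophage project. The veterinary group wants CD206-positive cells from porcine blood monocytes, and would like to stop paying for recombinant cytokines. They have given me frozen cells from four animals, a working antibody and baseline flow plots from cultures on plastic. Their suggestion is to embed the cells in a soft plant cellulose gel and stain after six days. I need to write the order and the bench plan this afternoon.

Most people would order the standard anionic nanocellulose and assume that one negative surface is as good as another. That product is generally carboxylated, and the particular group matters. With human monocytes, phosphate makes most cells CD206-positive, carboxylate about half as many, and sulfate little more than unmodified cellulose, even when stiffness is similar. I will therefore start with phosphate. The human evidence is thin and I cannot assume that pigs behave alike, so the first plate has to test that.

My order is for phosphorylated wood nanofibrils at 0.5% w/v, carrying about 0.84 mmol/g phosphate. Multiplying by 0.162 gives a degree of substitution near 0.14.

I will autoclave the gel for 15 minutes at 121°C and let it cool. With a positive-displacement pipette, I will blend one part 10× PBS into 19 parts gel, then one part dense cell suspension into 20 parts of that mixture. Ordinary-strength buffer and dilute cells would thin the network too much. The cell stock must be 21 times the final density, which I will settle in a pilot.

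Each well of a 96-well plate gets 40–50 µL, topped up to 200 µL. My starting medium is serum-free MammoCult with 10% proliferation supplement, glutamine, antimicrobials and heparin at 4 µg/mL. I will add another 100 µL on day three and stain on day six.

Every animal needs its own unstimulated and M-CSF/IL-4 wells, using cytokines active on pig cells. I will include a carboxylated gel too, adjusting solids to match storage modulus at 37°C, because equal concentrations do not give equal stiffness.

I will record percent positive, intensity and day-six dead-cell staining, since low ATP need not mean death. Before calling these cells M2a, I also need CD163 and IL-1β measurements. Human cells grown this way lack the former and secrete extra amounts of the latter.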